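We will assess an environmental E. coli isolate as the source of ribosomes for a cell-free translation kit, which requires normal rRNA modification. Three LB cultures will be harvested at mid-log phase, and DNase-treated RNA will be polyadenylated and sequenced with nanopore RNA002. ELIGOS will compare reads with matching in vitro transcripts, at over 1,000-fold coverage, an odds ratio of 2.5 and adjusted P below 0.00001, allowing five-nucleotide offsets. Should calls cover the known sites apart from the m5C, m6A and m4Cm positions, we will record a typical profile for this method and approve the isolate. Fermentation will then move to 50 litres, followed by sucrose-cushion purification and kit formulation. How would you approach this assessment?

Matching transcripts and deep coverage should make the calls dependable, so the decision turns on how you read their absence. Some modifications disturb basecalling too little to register, and demanding every known site would reject healthy strains. Yet sequence context also shapes the signal. Has the list of expected gaps been established position by position? With no wild-type RNA in the comparison, that assumption remains untested.

Deduction stops there, and experimental findings, so far sparse, have to supply the rest. In E. coli, the two 23S m6A sites behave differently: A1618 ordinarily goes uncalled, like the m5C and m4Cm sites, but A2030 ordinarily gives a call. Missing it at over 1,000-fold coverage points to possible loss or reduction of RlmJ methylation, which your rule would pass. Findings vary among laboratories, so this needs checking on your setup.

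Do not approve on the proposed profile. Run K-12 through the same workflow to see whether A2030 is detectable, and if the isolate has no call there, test that position in both strains by SELECT. Scale up only once it proves normally methylated.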